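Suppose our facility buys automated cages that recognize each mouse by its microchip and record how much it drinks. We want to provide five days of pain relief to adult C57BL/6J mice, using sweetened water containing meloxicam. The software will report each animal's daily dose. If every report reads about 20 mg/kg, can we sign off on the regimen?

Each daily total is a sum of small drinks, somewhat more than half taken in darkness. Meanwhile the drug is leaving, with a half-life after injection of about 2.3 hours. That combination probably explains why plasma levels reach the estimated therapeutic range in the morning and sink below it toward lights-off.

The software also misses the gut, which five days of this dosing inflames. Some mice, chiefly females, become seriously ill. Repeated injections offer no easy escape, since 10–20 mg/kg can ulcerate the stomach or kill.

So fill the dispensers with a steadier drug, starting with carprofen. Weigh the animals daily. Once the first day has passed, sample plasma from a few males and females at lights-on and just before lights-off. Low evening concentrations or marked weight loss mean you change course.

Is carprofen certain to work? No. It hasn't been shown to control pain better, so you must score pain and inspect gut tissue yourselves. We therefore decline to sign off on meloxicam, and use the new cages to validate carprofen.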